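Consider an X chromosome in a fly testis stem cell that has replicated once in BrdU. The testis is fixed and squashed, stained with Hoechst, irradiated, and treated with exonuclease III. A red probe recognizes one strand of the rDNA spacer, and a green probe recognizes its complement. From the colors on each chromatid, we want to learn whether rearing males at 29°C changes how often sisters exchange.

The usual choice would be a 45% acetic acid squash fixative, but it can damage DNA enough in 4–5 minutes to make the colors misleading. The remedy follows from how they form.

1. Each sister holds one old strand and one BrdU strand, and the two old strands are complementary.
2. Light nicks the BrdU strands, which exonuclease then removes. One sister becomes red and the other green, unless an exchange has swapped segments.
3. The enzyme cannot tell what caused a break. Breaks from acid probably let it remove old strands too, exposing the wrong color and imitating or masking a swap.
4. Such signal needs no BrdU, so fully processed, unlabeled testes reveal it.

It follows that the acid must be lowered until unlabeled testes are blank while chromosomes still spread. Start with **13% acetic acid/4% formaldehyde for 4–5 minutes**, mixing 130 µL glacial acetic acid and 250 µL 16% formaldehyde into 620 µL water. That concentration comes from practice and cannot be derived, so check the unlabeled control before comparing temperatures.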